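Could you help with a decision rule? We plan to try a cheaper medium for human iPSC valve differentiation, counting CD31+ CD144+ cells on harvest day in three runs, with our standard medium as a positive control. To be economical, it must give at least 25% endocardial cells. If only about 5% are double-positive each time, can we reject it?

You would be counting a subtype with markers that other cells share, which inflates the count whenever those cells are present. Vascular endothelium may well be among your double-positives. To claim a good endocardial yield, or isolate those cells, you would need the LEPR+ CLDN5− fraction, leaving out CLDN5+ vascular cells and not relying on NPR3, which misses valve endothelium.

That error can only flatter the medium, however, and you are asking about rejection. Endocardial cells lie within the CD31+ CD144+ gate, so their share would be 5% at most, far below your 25%. Run the two-marker count as planned, and reject the medium if that is the result.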